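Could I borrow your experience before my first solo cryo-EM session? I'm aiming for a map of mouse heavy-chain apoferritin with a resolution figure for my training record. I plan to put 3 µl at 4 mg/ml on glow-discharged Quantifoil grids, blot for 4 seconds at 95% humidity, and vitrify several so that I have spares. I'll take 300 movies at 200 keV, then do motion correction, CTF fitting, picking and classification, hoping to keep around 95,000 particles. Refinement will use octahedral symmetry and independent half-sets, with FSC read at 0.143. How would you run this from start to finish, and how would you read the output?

An apoferritin cage begins as a stable 24-subunit shell in cold buffer. A brief spin removes aggregates, and the sample should go onto grids within roughly half an hour of glow discharge, while they remain hydrophilic. During the four-second blot, the cage finds itself in a thinning film. At 95% humidity, prompt plunging leaves little time for evaporation to concentrate the salts around it.

It does strike the air-water interface many times, and could stick with one face favoured. To blur the map directionally, that preference would have to leave large gaps in angular coverage. Octahedral symmetry gives each particle 24 equivalent orientations, and this nearly spherical shell usually tumbles freely, so serious anisotropy is unlikely. Some cages may be damaged at the surface, but classification should remove that minority.

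Liquid ethane then immobilizes the cage in under a millisecond. It remains unchanged through clipping, storage and loading provided that the grid stays under nitrogen and tools are precooled. Under the beam it moves and accumulates damage, which motion correction and dose weighting largely accommodate, so the reconstruction still represents the intact shell.

The plan can run as written. Screen for thin vitreous ice with a dense monolayer, then collect at about 1 Å per pixel or finer, 40 to 50 electrons per Å² and 0.6 to 1.8 µm underfocus. Discard movies with poor CTF fits, keep classes showing sharp detail, refine in O symmetry, and follow with CTF refinement and polishing. Report the mask-corrected half-map FSC at 0.143, checking that it falls smoothly before Nyquist. A rough expectation is 2 to 3 Å, supported by clear side chains and well-filled angular coverage.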